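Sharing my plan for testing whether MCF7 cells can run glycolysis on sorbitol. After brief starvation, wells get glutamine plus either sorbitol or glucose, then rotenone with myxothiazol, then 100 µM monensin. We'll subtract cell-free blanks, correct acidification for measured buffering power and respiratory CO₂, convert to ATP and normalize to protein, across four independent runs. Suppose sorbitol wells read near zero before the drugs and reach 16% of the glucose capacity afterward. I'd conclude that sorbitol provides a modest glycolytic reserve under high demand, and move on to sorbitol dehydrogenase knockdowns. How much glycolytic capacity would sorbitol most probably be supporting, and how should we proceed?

The 16% appears only after the drugs, so I need to know what else could acidify those wells. Converting acidification to ATP works with glucose because lactate production from the supplied sugar overwhelms other proton sources. With a signal this small, that is no longer assured.

The blanks cover drift and the acidity of the injections. Respiratory CO₂ from glutamine is corrected for and should largely vanish with rotenone and myxothiazol. Neither step, though, removes acid that cells release without any added sugar. Brief starvation may leave glycogen, which an abrupt energy crisis would mobilize. Monensin also exchanges incoming sodium for cellular protons, and net ATP breakdown releases acid. All of these would begin just when the apparent reserve does, and would reproduce across four runs.

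Could sorbitol itself switch on then? It crosses most cell membranes slowly, and must be oxidized to fructose before entering glycolysis. That step makes an extra NADH that lactate formation cannot balance, and blocking respiration removes the main way to reoxidize it. The drugs should therefore make sorbitol a harder fuel to use, and it supported almost no acidification beforehand.

I think sorbitol most probably supports close to zero glycolytic capacity, with the 16% coming from internal stores and drug-induced proton release. I'm fairly confident of that, though less sure which background source dominates.

I would hold the knockdowns and repeat the assay with identically starved, glutamine-only cells receiving the same injections, using mannitol to match osmolarity. I would also measure lactate in the medium from both groups. Only an excess of acidification and lactate over those control cells would count as sorbitol-supported capacity and justify targeting sorbitol dehydrogenase.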